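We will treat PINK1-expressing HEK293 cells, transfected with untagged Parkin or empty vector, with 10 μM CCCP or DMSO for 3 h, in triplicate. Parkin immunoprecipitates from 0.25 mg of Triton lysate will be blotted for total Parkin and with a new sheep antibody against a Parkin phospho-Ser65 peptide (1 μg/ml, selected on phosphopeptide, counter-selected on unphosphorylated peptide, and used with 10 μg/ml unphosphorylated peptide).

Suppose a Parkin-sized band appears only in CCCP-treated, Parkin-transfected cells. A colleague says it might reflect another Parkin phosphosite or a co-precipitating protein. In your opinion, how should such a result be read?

Your blot reports antibody binding to a denatured epitope at Parkin's size, so the question is what else could supply one. Another Parkin phosphosite would have to be CCCP-induced and resemble the Ser65 sequence well enough to bind an antibody selected on that peptide. The competing peptide doesn't exclude this, but it does suppress binding to unphosphorylated Parkin, and such mimicry is unlikely.

A co-precipitating protein would need to be CCCP-responsive, cross-reactive and the same size as Parkin. The best candidate epitope is ubiquitin, which PINK1 phosphorylates at its own Ser65. However, its flanking sequence differs, and conjugates should give a ladder or smear, with ubiquitinated Parkin running at least about 8 kDa above the main band. IgG heavy chain runs near Parkin but would appear in your control lanes too. Without Ser65 phosphorylation, you would most likely see no induced band.

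Provided the band aligns with total Parkin and recovery is comparable between treatments, I would read it as good evidence of CCCP-induced Parkin Ser65 phosphorylation. Your colleague's alternatives are possible but much less likely. Loss of the band with S65A Parkin would be the natural confirmation for a new antibody, and I would expect it to disappear.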